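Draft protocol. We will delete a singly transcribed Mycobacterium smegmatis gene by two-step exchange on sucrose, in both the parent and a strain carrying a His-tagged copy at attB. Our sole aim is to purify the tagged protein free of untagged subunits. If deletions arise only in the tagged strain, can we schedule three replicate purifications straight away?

Comments. Polar effects need not delay you, since the gene lies outside any operon.

Recovery only with a second copy can mislead, because a mutant must get through competition and counterselection as well as grow. Similarly, fly cells can undergo gene silencing while their reporter stays dark, probably because fluorescence needs more activity. The harm comes when the missing result is interpreted, and a dispensable gene is called essential. You make no such claim, and your strain keeps its tagged copy whether or not a null could live. Go ahead as drafted.

1. Confirm the native deletion and the tagged copy.
2. Grow three cultures and purify from each.
3. Describe the strain as a deletion carrying a tagged copy at attB.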